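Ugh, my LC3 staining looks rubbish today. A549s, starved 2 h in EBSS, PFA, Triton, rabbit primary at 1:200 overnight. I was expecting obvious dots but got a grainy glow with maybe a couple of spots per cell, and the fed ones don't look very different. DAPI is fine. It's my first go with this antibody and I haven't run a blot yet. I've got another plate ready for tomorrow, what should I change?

Swap the Triton first, since it can strip LC3-II from autophagosomes. Fix in methanol at -20 °C for 10 minutes, wash, block in 3% BSA and stain without detergent. Alternatively, follow PFA with 50 µg/ml digitonin for 5 minutes.

Starved cells also clear autophagosomes quickly, so run fed and EBSS wells with and without 100 nM bafilomycin A1 for the 2 hours (50 µM chloroquine also works). Rinse twice before starving to remove serum, and keep the primary at 1:200.

Starved cells with bafilomycin should be full of dots. If they aren't, blot spare wells using a 15% gel and PVDF. A clear LC3-II increase points to the staining, so try an antibody validated for immunofluorescence.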